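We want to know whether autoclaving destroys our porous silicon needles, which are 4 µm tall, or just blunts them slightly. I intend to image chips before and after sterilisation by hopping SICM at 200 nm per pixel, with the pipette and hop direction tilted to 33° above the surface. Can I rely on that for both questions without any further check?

For seeing whether needles still stand, yes. Tilting reveals them, whereas a vertical scan at your pixel size can show intact needles as flat ground and wrongly implicate the autoclave. Keep your geometry, make the hops longer than about 7.3 µm, and slope-correct and then rotate the images, because unprocessed needles resemble steps.

For slight blunting, you need a second measurement, since heights and widths recovered this way have yet to be validated. Use your tilted scans to judge survival, and compare tips on treated and untreated chips by electron microscopy.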